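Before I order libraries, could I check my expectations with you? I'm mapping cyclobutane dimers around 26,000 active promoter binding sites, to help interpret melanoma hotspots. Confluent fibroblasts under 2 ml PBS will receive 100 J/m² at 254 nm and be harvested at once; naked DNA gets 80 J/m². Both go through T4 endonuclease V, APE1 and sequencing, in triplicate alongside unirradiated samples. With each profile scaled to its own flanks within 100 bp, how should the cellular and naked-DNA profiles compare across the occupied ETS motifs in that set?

The cellular profile should show sharp peaks of dimer formation at the occupied ETS motifs that are absent or much weaker in naked DNA. Reading along the pyrimidine-rich strand, I'd look at the TC step within the TTCC core and at the dipyrimidine just 5′ of it, as in CCTTCCG, where recurrent melanoma promoter mutations fall. I'd expect roughly severalfold enhancement on average, more at some sites, with other steps in the motif unchanged or protected.

The reason is geometry. A bound ETS protein holds particular neighboring pyrimidines at a separation and twist that favor joining their 5,6 double bonds. Naked DNA will still have bumps, because TT and TC dimerize readily, but those reflect sequence alone. Since you harvest at once, repair has almost no time to shape the difference.

I did wonder whether 100 J/m², which is a heavy dose for a cell, could give a different pattern from a milder exposure. For that, the most reactive positions would have to approach saturation, or damage would have to dislodge the proteins during irradiation. At a rough estimate, though, you're making one dimer every few kilobases. Nearly every copy of a motif stays unhit, and even a position tens of times more reactive than average would be dimerized in only a few percent of molecules at most. Each dimer therefore forms in an essentially undamaged site, and a brief exposure ends before the stress response can do much to occupancy. A lower dose would give you the same shape with less signal.

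The 80 versus 100 J/m² difference drops out when you scale each profile to its own flanks, since both are in the near-linear range. So the flanks should overlay near one, with the cellular trace rising well above the naked trace at those specific steps. I'd go ahead and order the libraries.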